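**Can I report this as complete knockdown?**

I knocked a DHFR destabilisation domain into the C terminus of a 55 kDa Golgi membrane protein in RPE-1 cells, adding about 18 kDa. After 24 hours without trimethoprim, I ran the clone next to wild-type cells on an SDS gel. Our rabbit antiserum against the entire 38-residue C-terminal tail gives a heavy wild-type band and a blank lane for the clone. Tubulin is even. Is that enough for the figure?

First show that your antiserum detects a band near 73 kDa in the clone kept on trimethoprim. Until then, the blank lane could mean anything from complete depletion to none. Serum against a short tail may depend on very few epitopes, and fusion destroys any that require the free carboxyl end. SDS cannot repair that. The evidence for this failure is thin and its frequency unknown, so check directly.

1. Run wild-type and tagged cells, each with and without trimethoprim, on duplicate blots.
2. Probe one with your antiserum and the other with an antibody against a region far from the tag. An anti-tag antibody also works, but cannot exclude leftover untagged protein.
3. Inspect the stabilised clone. If your antiserum shows the fusion, keep using it. If only the other antibody does, reserve the antiserum for detecting residual native protein. If neither does, you have not confirmed expression.
4. With an antibody that sees the fusion, compute 1 − (signal without trimethoprim / signal with trimethoprim), using tubulin-normalised values in the linear range.
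5. Set your detection limit by diluting stabilised clone lysate, since wild-type dilutions say nothing about the fusion.

Claim knockdown only once you have seen the fusion band fall.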